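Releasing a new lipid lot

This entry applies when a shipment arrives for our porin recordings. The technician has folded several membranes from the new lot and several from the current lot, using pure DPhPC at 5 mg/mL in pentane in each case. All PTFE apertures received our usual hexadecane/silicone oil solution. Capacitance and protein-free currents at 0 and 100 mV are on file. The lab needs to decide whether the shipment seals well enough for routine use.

A leak measurement reflects the membrane and its supporting oil together. A shared pretreatment can therefore mislead when it suits only one composition, as reported for silicone oil when DPhPC is compared with its polybutadiene-b-poly(ethylene oxide) hybrids. Both lots here are pure DPhPC, which works with this oil mixture, so use the existing recordings.

1. Confirm that each membrane rested for five to ten minutes, because readings can change while it thins.
2. Compare its capacitance with the normal range for that aperture, because a plug of oil can pass for a tight bilayer.
3. Find G = [I(V) − I(0)]/V from the steady readings. The subtraction keeps amplifier offset out of the result.
4. Compare the lots across independent membranes, since one poor seal says little about a whole bottle.
5. Release the shipment if it performs like the current lot and routinely gives less than about 0.1 nS. If only the new lot leaks, remake its solution and retest before contacting the supplier.
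6. Keep the usual pretreatment, since it is appropriate for both lots.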